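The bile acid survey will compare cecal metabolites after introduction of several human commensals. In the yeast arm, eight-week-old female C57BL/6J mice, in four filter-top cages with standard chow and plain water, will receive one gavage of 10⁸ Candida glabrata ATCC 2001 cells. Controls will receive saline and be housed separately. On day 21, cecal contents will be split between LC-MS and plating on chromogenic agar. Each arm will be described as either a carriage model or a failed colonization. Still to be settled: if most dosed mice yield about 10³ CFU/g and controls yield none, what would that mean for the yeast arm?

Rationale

A count of 10³ CFU/g corresponds to a few hundred viable yeast per cecum, following a dose of 10⁸. Such a low burden is plausible in mice given no antibiotics, whose intact bacterial community strongly restricts Candida, although results differ between facilities and untreated mice in some clear the yeast within days. The classification therefore depends on whether the colonies represent persistence of the administered organism, since carriage does not require high abundance.

Simple passage of the inoculum cannot reasonably explain them. Mouse intestinal transit takes hours, so 21 days allows dozens of turnovers. Resident or dietary yeasts are another possible source, particularly because the colony color of C. glabrata on chromogenic agar is not unique. However, controls of the same strain on the same chow yield nothing, which ties recovery to dosing. Sparse colonies make individual estimates imprecise, but recovery from most dosed animals and no controls is unlikely to be counting noise.

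Reingestion needs closer consideration. Mice eat only a fraction of their fresh feces, so recycling without growth would shrink the population at every pass and should exhaust it well before three weeks. Heavily contaminated pellets from the first day could act as a longer-lived reservoir, since this yeast tolerates drying, but ordinary bedding changes remove that material. Any continuing exchange among cagemates is part of normal carriage in group-housed mice, and the label makes no claim of mucosal attachment.

The remaining issue is whether so few cells could alter the bile acid pool. They would be vastly outnumbered by bacteria, so the LC-MS profile may well resemble that of controls. Such a result would apply to this burden only. It would have no bearing on whether the yeast persisted, which the plating measures directly in the same cecal material.

On the stated outcome, the yeast arm will be described, with reasonable confidence, as a carriage model, specifically low-level cecal carriage at day 21, with the burden and proportion of positive mice reported. The design can proceed as written.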